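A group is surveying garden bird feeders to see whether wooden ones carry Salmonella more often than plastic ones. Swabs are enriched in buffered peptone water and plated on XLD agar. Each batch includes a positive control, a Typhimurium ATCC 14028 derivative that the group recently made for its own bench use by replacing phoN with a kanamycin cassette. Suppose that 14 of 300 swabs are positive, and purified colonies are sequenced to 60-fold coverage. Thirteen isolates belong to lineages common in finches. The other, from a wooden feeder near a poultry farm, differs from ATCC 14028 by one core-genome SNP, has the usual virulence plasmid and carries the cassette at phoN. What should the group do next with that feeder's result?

The odd isolate differs from ATCC 14028 by one core SNP and carries a kanamycin cassette at phoN. The group recently built exactly that strain, and it is handled alongside the swabs in every batch.

The poultry farm makes a field source tempting, and close similarity alone might leave room for one, because Salmonella accumulates only a few substitutions a year and the parent strain is widely distributed. The cassette settles the matter, however. A wild bacterium would have to match the parent almost perfectly and independently acquire the same engineered replacement. One SNP is readily explained by subculturing, and the virulence plasmid is expected because the parent has it too.

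Sequencing artefacts are a poor explanation. At 60-fold coverage from a purified colony, a few stray control reads would not produce an entire matching genome. A tube swap could, but that would also be a laboratory error.

Escape from the bench to the garden would require transport, survival and then sampling of that very feeder. Transfer at the bench needs much less. An enriched control holds perhaps a hundred million to a billion cells per millilitre, so a nanolitre droplet carries hundreds, and overnight enrichment could turn those into a convincing positive.

The other thirteen isolates belong to finch lineages and cannot have come from this control, so there is no reason to discard them. Nor can the affected swab be called negative, since the control could have overgrown a few stressed wild cells. Dropping it moves overall prevalence only from 4.7 to 4.3 percent, although one false positive among fourteen could noticeably tilt the comparison towards wood.

The group should record this result as invalid through contamination with its control, exclude it from both numerator and denominator, and report 13 of 299 with the reason. The one precaution I would add is to handle the control last and apart from field samples in future. Nothing here justifies investigating the farm, and I am as near certain of the laboratory origin as sequencing allows.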